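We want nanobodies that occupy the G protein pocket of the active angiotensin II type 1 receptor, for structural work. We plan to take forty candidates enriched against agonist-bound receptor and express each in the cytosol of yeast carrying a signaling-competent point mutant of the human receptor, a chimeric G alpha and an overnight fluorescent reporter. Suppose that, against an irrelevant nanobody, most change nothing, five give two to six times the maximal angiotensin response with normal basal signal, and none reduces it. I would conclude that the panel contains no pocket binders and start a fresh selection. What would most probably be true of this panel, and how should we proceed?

What should a pocket binder do in this assay? The natural prediction is that it competes with the G protein and lowers the reporter. On that logic, your panel has none.

But could a pocket binder raise the signal? Human receptors often fold and traffic poorly in yeast, so the amount of working receptor can limit the response. A cytosolic nanobody that stabilises the receptor could protect it from degradation or increase its surface level. Binding is reversible, and the nanobody need not occupy every receptor. Each time it lets go, an active receptor becomes available to the G protein. Over a night of reporter accumulation, that gain could outweigh the competition.

Does this fit better than binding somewhere else? The five evidently do something, and the normal basal signal argues against general reporter activation. They act from the cytosol, so they probably recognise the intracellular face. They were enriched against agonist-bound receptor. The most prominent feature that activation creates on that face is the open transducer cavity. A potentiator binding beside it is possible, but I find that less likely for all five. A preference for the active state would also explain why the effect needs angiotensin.

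What about the silent candidates? They may fold poorly in the cytosol, bind the outer face or have balanced effects. Their silence tells me little.

I think the panel probably does contain pocket binders, and the five enhancers are the best candidates. I am less sure of the exact mechanism of enhancement. Hold off on a fresh selection and purify those five. Test whether they increase agonist affinity at the receptor you will use for structures, and whether they compete with Gq or a known cavity ligand. Take those that pass into structural work.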